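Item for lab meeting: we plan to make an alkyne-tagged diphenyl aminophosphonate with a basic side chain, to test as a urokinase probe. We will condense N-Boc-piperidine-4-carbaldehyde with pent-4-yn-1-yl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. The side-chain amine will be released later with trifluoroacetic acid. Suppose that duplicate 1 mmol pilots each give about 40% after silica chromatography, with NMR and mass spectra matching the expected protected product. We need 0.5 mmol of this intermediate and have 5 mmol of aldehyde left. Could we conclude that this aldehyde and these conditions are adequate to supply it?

Let's start with the arithmetic. Each 1 mmol pilot gives about 0.4 mmol, so together they have delivered about 0.8 mmol against a need of 0.5. The remaining 5 mmol of aldehyde would give about 2 mmol at the same yield, and even 10% would meet the target. What we have to decide is whether the weighed material really is that much of the right compound.

A balance counts anything left in the flask, and this reaction brings phenol, unreacted phosphite and solvent along with it. But the pooled material would have to be more than a third impurity by weight to fall short. That much phenol or phosphite would plainly inflate the aromatic integrals, and that much solvent would be equally obvious, so matching NMR spectra dispose of this.

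Could a different compound give those spectra? Direct addition of phosphite to the aldehyde would give the hydroxyphosphonate, which lacks the pentynyl carbamate and has a different mass. Copper could couple the terminal alkynes, but the diyne would be nearly twice as heavy and lack the alkyne proton. Adventitious triflic acid could remove Boc, but we would lose the nine-proton singlet, and the free amine would behave very differently on silica. Hydrolysis of a phenyl ester would change both mass and integration. Any of these may account for some of the missing 60%, but none would pass as our isolated product. The spectra cannot distinguish enantiomers, but we expect a racemate from these achiral reagents, and that is acceptable for a first probe.

Scale-up need not worry us, since we can repeat at the size that has already worked twice. Deprotection and urokinase recognition are later questions that do not affect supply of this intermediate.

So yes, the aldehyde and conditions are adequate, with very little risk of running short. We can pool the pilot material and carry on as planned.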